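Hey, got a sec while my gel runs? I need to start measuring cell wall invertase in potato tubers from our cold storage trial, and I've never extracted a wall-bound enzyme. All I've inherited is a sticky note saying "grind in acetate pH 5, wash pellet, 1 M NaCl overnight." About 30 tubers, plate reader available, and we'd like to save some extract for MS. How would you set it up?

Your sticky note is basically right. Freeze cores from the same position in each tuber. Grind 0.5 g in cold 50 mM acetate, pH 5, with 5 mM metabisulfite and 1 mM PMSF. Wash the pellet four times to remove sugars and vacuolar invertase, which both rise in cold storage.

Rotate overnight at 4°C in 1 mL buffer with 1 M NaCl, then spin. Freeze half the supernatant at -80°C for MS and desalt the rest.

Incubate with 50 mM sucrose, pH 4.7, at 30°C for 30 to 60 minutes. Neutralize, heat to stop, and measure glucose with an enzymatic kit, including standards and boiled extract blanks.

Try two tubers first, checking linearity and leftover pellet activity. If much stays bound, assay the washed wall suspension instead.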